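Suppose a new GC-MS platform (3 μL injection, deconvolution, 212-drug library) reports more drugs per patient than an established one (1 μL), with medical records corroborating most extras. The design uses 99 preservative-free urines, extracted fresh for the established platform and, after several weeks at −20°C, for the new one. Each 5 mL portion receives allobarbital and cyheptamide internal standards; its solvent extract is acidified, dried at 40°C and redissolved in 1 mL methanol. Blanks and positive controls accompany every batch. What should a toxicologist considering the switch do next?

The toxicologist should move ahead with in-house validation of the new platform, because its higher yield is most likely a real gain in detection. Three times the injection volume puts more drug on the column, deconvolution recovers spectra hidden under coeluting peaks, and the medical records support most of the extra findings.

Could freezing and separate extraction have produced the advantage? They would have to raise the recoverable amounts of many drugs in the later portions. Most drugs are stable for several weeks at −20°C, where bacterial growth stops and conjugate hydrolysis is very slow, even without preservative. Any losses would count against the new platform. Both portions also underwent the same extraction, monitored by internal standards and controls, so variation in recovery should tip borderline findings in both directions.

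Validation should establish detection limits and match criteria for the locally important drugs, measure carryover at 3 μL, and confirm the uncorroborated extras by an independent method such as LC-MS/MS. If those results are acceptable, the laboratory should switch.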